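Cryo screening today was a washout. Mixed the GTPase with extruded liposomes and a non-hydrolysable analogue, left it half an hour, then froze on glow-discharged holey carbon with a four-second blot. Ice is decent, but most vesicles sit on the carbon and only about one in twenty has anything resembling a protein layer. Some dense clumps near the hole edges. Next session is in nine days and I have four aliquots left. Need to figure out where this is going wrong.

My best guess is that the protein is assembling off the membrane or clumping vesicles during that half hour, with sticking to carbon a separate problem. I'll spend one aliquot on negative stain, sampling at 2, 10 and 30 minutes alongside no-lipid and no-nucleotide controls.

- If clumps form without lipid, I'll pre-spin the protein, mix it with liposomes first and add nucleotide last.
- If coats appear early and then clump, I'll freeze earlier.
- If a few vesicles are fully coated and the rest bare, binding is probably cooperative and I need more protein per lipid.
- If coating is poor throughout, I'll check magnesium is in excess, then try more anionic lipid and another analogue or GDP with aluminium fluoride. If this is farnesylated GBP1 on Folch, free polymers can win despite extra charge, so I'll try brain polar lipid extract or 25% cholesterol, with GDP and aluminium fluoride. That preference varies between labs, so I'll check it in stain.

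The second aliquot goes on confirming the best condition by flotation, since aggregates would also pellet. That leaves two for freezing.

Getting vesicles into holes can be worked out with bare liposomes if I can borrow a little screening time. I'll start at 1 to 2 mg/ml lipid and apply sample two or three times, blotting between, to saturate the carbon. I'll also freeze a few grids with a thin continuous carbon layer as a fallback.

First, though, I'll recheck today's images for bilayers inside those clumps, because my coated vesicles may be hiding there.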